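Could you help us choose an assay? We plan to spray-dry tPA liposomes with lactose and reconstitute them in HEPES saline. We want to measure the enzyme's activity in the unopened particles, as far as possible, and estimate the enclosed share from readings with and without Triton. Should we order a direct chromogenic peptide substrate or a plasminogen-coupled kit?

Before ordering, notice that your subtraction assumes that packaging turns the contents off. Incomplete shutdowns are common, and whatever escapes them inflates the baseline. Mouse geneticists can miss a cell type's need for a gene because an insertion meant to inactivate it probably leaves some function. In your case, any activity from inside would be booked as outside, and you would underrate your process.

In freeze-dried echogenic liposomes, enclosed tPA can cleave small peptides while being shielded from proteins, including plasminogen and PAI-1. Reports conflict, and spray-dried membranes may behave differently, so you'll need to test yours. The coupled kit would miss shielded enzyme, whereas the peptide may let you see it in place.

Order the peptide, then, along with PAI-1. Incubate intact particles for five minutes with a fourfold molar excess of active inhibitor, dilute 40-fold in buffer with 1 mg/mL BSA, and read initial slopes. Do the same after lysis with 0.5% Triton, keeping uninhibited partners for both. Stubborn activity in the intact tube will look like a bad control. Provided that it withstands more PAI-1 and largely disappears in the lysed tube, report it, as a percentage of uninhibited intact activity, as your enclosed share.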